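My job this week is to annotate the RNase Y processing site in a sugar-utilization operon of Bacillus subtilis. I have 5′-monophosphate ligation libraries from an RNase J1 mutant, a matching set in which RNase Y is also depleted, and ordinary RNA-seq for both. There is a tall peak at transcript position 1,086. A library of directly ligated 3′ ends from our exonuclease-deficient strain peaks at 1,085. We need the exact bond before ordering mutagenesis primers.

Is there any reason to move this coordinate? In an RNase J1 mutant, there would be if the product began with a 5′-hydroxyl, as it does after EndoA or glmS cleavage. Such ends lose two nucleotides before showing up as monophosphates. But this is an RNase Y site, and RNase Y leaves a monophosphate from the outset. The directly ligatable ends at 1,085 and 1,086 also abut, just as I expect for an untrimmed cut. I can read the peak where it stands.

I'll do the routine checks. The peak should rise well above its local background and have enough reads to trust. It should also weaken on RNase Y depletion after I normalize to nearby RNA-seq coverage, so that I don't mistake lower expression for lost processing.

If those hold, I'll annotate cleavage between 1,085 and 1,086, with 1,086 as the first nucleotide of the downstream fragment, and design the primers around that bond.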